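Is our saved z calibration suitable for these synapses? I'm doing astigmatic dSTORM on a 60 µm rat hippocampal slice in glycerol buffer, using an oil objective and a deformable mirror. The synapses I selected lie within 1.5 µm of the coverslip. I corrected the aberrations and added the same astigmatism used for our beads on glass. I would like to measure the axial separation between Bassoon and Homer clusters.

Yes, use your usual setting and calibration. A preset becomes unreliable when you focus tens of micrometres into mismatched tissue, where higher-order spherical aberration survives correction and makes spots too round. There you would increase the astigmatism with depth, guided by simulation.

That aberration depends on how much sample lies between the glass and the molecule. Your synapses are within 1.5 µm of the glass, so very little accumulates, whatever the slice's total thickness. Assign z from the bead curve, apply your normal drift, focal shift and channel corrections, and measure the separations.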